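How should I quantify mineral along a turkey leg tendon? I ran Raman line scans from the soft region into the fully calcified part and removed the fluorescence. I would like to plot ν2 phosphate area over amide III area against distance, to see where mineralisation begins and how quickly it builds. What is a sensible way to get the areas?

Give the organic shoulder near 393 cm⁻¹ its own fitted peak, and exclude that peak from your mineral area. Calcified tendon, like bone, is apatite in collagen, and matrix signal at 380–410 cm⁻¹ runs into ν2. Integrating everything can make mineral appear too early along your scan, whereas pinning the baseline there cuts away phosphate.

Put your baseline anchors around 370–378 and 495–505 cm⁻¹. Model the scan's average over 375–500 cm⁻¹ using one Gaussian restricted to 388–397 cm⁻¹ and four for phosphate, seeded at 420, 430, 450 and 460 cm⁻¹. Forbid negative heights, and cap the phosphate widths so they stay off the shoulder. Reuse those centres and widths, with little freedom, at each point. Your numerator is the total of the four phosphate areas, each being 1.0645 × height × full width at half maximum.

Support for this comes from a little work on bone, so test it on an EDTA-demineralised piece of tendon. Scaled to your amide III band, its spectrum estimates how much matrix signal still lies beneath the phosphate peaks. Be wary of any onset that does not exceed that level.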